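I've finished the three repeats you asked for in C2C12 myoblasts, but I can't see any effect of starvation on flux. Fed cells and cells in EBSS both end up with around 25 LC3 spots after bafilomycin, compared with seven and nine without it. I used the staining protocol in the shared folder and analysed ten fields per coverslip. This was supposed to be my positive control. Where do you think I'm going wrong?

My first suspicion is that the bafilomycin counts have hit a ceiling. The rise from seven or nine to 25 suggests that the drug and staining work, but C2C12 myoblasts have substantial basal flux, and a long block can let fed cells catch up. Crowded spots also merge in these small cells, and prolonged bafilomycin can inhibit mTORC1 even in full medium. This is especially likely if you treated for three hours or more.

Start with the images you already have. Measure total punctate area and integrated intensity per cell, checking that pixels aren't saturated. If the starved cells have larger or brighter spots, the counting is hiding your effect. Ten fields should be enough if they give you at least 50 cells.

The next possibility is that your two conditions aren't different enough. Fed cells in spent medium may already be partly starved, so use cultures at 50 to 60% confluence and give them fresh growth medium one to two hours beforehand. Dense C2C12 cultures also start differentiating, which changes autophagy. For starvation, rinse two or three times with warm EBSS to remove residual serum and amino acids, and check that its bicarbonate content suits your CO2 incubator. Give the fed cells matching rinses with growth medium.

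Before doing three more repeats, run one pilot with fed and EBSS cells for two hours, adding 100 nM bafilomycin for the final 30, 60 or 120 minutes, alongside DMSO controls. Blot parallel wells for LC3 and phospho-S6K or phospho-S6. Phosphorylation should be strong in fed cells and fall sharply in EBSS. If it is low in both, fix the feeding; if high in both, fix the washes. If it falls properly, choose the bafilomycin pulse that best separates the conditions.

Include 250 nM Torin 1 for two hours, with and without bafilomycin, as a backup positive control. If only Torin works, use that. If the blot shows increased flux but the images don't, quantify by blot or count early WIPI2 puncta.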